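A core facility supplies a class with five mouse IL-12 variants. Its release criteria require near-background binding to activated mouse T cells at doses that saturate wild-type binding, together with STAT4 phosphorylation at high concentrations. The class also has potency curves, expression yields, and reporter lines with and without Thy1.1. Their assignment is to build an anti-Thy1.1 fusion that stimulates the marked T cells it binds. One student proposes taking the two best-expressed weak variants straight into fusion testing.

**When would picking a variant for its weakness be misleading?**

It misleads when the variant signals poorly but continues to occupy cells bearing the complete receptor. For example, IL-12 with a damaged IL-12Rβ2 contact may remain attached through IL-12Rβ1. An antibody is thought to help mainly by restoring attachment, so it has little to offer such a molecule.

**Does that concern change this student's proposal?**

It does not. The facility releases only variants that bind activated T cells poorly and remain able to signal. All five therefore have the kind of defect that an antibody can plausibly compensate for. Expression yield is a sensible way to choose among them, and another binding screen is unnecessary.

**How should the class evaluate the two choices?**

They should attach each to anti-Thy1.1 and to an irrelevant antibody, then run full dilution series on both reporter lines. The gain is EC50(irrelevant fusion) / EC50(anti-Thy1.1 fusion). Success means a value well above one with Thy1.1 and about one without it. The original potency loss does not predict that value.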